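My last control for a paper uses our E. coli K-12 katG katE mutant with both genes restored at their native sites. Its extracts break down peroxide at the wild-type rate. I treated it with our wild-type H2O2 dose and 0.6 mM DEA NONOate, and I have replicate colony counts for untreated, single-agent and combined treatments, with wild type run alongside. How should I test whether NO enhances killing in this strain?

Extra killing at this donor dose arises mainly because NO inhibits catalase. When catalase is missing, protection by excess NO can hide the remaining sensitization, and the donor must be lowered. Your restored strain has normal catalase activity, so your chosen dose is appropriate.

Analyze the counts you have. Convert them to surviving fractions, S, and calculate I = log10[S(both) / (S(donor) × S(H2O2))] per replicate. Report the mean and confidence interval beside those for wild type. An interval entirely below zero supports enhanced killing.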